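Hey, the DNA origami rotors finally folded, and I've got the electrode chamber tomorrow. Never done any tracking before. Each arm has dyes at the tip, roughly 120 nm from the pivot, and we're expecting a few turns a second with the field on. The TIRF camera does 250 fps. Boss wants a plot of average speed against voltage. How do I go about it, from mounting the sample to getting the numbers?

Track each tip, convert its position to an angle, and take the slope against time.

- Anchor roughly 50 to 100 pM rotors, typically on biotin-PEG glass through streptavidin. Wash into your lab's magnesium imaging buffer with oxygen scavenger and Trolox.
- Record 10 to 20 seconds at 250 fps, aiming for 20 nm precision. Check that the first movie gives rings.
- Use zero and five or more shuffled voltages on the same rotors, following the chamber's established waveform and limits. Short bursts limit heating and bubbles.
- Localize spots with Picasso or TrackMate, fit each circle, take atan2 about its center and unwrap. The slope divided by 2π gives turns per second.
- Plot the mean and standard error across 20 or more rotors, counting stuck ones separately. Average absolute slopes, since opposite directions otherwise cancel.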